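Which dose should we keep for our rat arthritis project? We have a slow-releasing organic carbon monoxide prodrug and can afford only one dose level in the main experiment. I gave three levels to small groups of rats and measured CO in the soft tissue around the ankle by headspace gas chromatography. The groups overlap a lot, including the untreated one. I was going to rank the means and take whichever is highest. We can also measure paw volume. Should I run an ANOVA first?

An ANOVA on those readings won't tell you which dose treats arthritis. Tissue contains CO from normal heme breakdown, probably bound to hemoproteins, and your assay adds that to whatever the drug supplies. A slow donor's contribution may be smaller than the variation among rats even when it works. Ranking the means may just rank noise, while demanding significance encourages excessive dosing.

Spend part of the budget on a small response pilot.

1. Establish which doses healthy rats tolerate. Measure carboxyhemoglobin for safety, bearing in mind that it predicts benefit poorly.
2. Treat arthritic rats for two to four weeks, beginning with around six per group. Pair every dose with the same amount of CO-depleted product, since the leftover molecule could affect inflammation itself. Your decision rests on this comparison.
3. Test any alternative schedules side by side, holding the weekly total constant.
4. Measure paws repeatedly. Over the period when swelling develops, fit log(volume) = a + b×day + c×treatment + d×day×treatment with generalized estimating equations, clustered by rat. Plot the data to check that straight lines are reasonable, because swelling can plateau.
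5. Commit in advance to the lowest tolerated dose for which the whole 95% confidence interval of d is negative and the reduction in swelling is big enough to matter.
6. Back that up with joint histology and a downstream marker suited to your model, without letting an unvalidated marker pick the winner.

Report the tissue CO anyway, with its uncertainty. The animals needed per group are roughly 16×(SD/difference)², so seeing a shift of half an SD would take about 64. Overlap among a few rats says little about delivery.

The support for this advice comes from limited mouse work, so don't borrow mouse doses or effect sizes. Inhaled CO, quicker donors or different sampling times could give a clear tissue signal. If you want to select on joint CO later, first check that it follows the paw response.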